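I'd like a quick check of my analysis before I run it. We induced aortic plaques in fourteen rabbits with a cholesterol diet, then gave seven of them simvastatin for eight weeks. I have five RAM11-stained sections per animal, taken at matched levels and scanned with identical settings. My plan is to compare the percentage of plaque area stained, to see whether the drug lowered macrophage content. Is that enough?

Apply one threshold across every whole plaque, blind to treatment, and average the percentage stained to give one value per rabbit. Then compare the groups and report the difference with a confidence interval. Statin comparisons can mislead when the stain is Mac-2, because treatment increases the share of macrophages carrying galectin-3 and can disguise a drop in their total. You used RAM11, the broad macrophage marker for rabbits, which does not depend on that share. Your plan answers the question as it stands.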